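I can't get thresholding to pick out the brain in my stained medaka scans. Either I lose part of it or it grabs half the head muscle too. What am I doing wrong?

Probably nothing. Stained brain and muscle have overlapping grey values, so no single threshold separates them. Segment by shape instead, for example in the free 3D Slicer.

1. Crop to the braincase and apply a light median filter.
2. Outline the brain every five to ten slices, more closely where its shape changes quickly.
3. Run Fill between slices.
4. Correct it in all three planes, using a consistent landmark for the spinal cord cutoff.

For many fish, Biomedisa interpolates sparse labels well and can train a network on your finished brains.

If the part you lose is always central, suspect incomplete staining and stain longer. If plain liquid in the tube also darkens towards the middle, apply beam hardening correction first.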